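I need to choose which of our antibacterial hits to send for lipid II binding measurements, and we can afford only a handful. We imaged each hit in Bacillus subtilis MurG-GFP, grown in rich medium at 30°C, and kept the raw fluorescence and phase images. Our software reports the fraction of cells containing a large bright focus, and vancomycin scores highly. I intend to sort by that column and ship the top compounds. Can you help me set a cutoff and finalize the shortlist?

No cutoff on that column will isolate lipid II binders. A depolarizer can also score highly, because valinomycin makes fluid membrane domains coalesce and MurG remains attached to them. Rebuild the ranking around the signal your software ignores.

1. Check that the images are comparable. Cultures should have been treated near an OD600 of 0.3, at doses reducing growth by 50–70% without lysis, and imaged at 10 and 30 minutes. Repeat any that were not.
2. Add nisin and valinomycin references. Begin valinomycin around 10 µg/mL with 300 mM KCl, and give it a matching medium control.
3. Remove cells that have lost phase density, then make separate columns for large foci, small foci and cytosolic fluorescence.
4. Group the hits that form large foci. Those retaining small foci are valinomycin-like and have lower priority. Those losing them are vancomycin-like. Those also showing cytosolic MurG are nisin-like and remain candidates, although that signal probably reflects severe membrane damage. Give the early images particular attention, because small foci decline during longer valinomycin treatment.
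5. Stain with DiIC12 to see whether fluid domains cluster similarly.
6. Test each candidate with DiSC3(5) and GFP-MinD. Use both, since compounds can disturb the dye and some non-depolarizing drugs move MinD.
7. Superimpose GFP-MreB frames recorded 30 seconds apart. Ignore clusters, which can be static after membrane damage. Complete overlap of the remaining membrane-bound signal indicates that wall synthesis has stopped.
8. Ship compounds that arrest MreB, favoring those in the vancomycin-like or nisin-like groups. Do not reject one merely for depolarizing, since nisin does that too.

Let steps 6 and 7 overrule the MurG grouping. It is qualitative and based on a single drug per class, so other ionophores may differ. Check that your references separate when scored blind. Even MreB arrest leaves lipid II binding for the final measurement to establish.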